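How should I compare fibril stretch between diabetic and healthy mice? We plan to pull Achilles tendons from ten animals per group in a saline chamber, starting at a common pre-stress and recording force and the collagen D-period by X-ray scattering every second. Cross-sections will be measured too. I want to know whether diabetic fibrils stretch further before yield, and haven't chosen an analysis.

Best answer: "Further" implies a starting line, and your groups may not share one. Whenever the condition being studied shifts the reference, a relative measure credits that shift to the outcome. Immunologists meet this when mutant B cells suppress the normal cells they are scored against, making the mutants' own improvement look larger than it is.

Your starting line is the pre-stress period, D₀. Heavy glycation with methylglyoxal shortens it by 1–2 nm in rat-tail tendon, where native extension to yield is only about 2.4 nm. Diabetes involves far lower concentrations, so a shift in your mice is only a suspicion. If present, shortening would raise strain without fibrils having to reach any longer period.

Compare D₀ first, judging the difference against your healthy tendons' extension to yield. If it is negligible, ordinary strain will do. Otherwise, compare absolute D at a consistently defined yield point, and stiffness from fibril stress against D, in MPa/nm. Using D − D₀ retains the offset, so report the starting and yield periods separately, with percentage strain alongside.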